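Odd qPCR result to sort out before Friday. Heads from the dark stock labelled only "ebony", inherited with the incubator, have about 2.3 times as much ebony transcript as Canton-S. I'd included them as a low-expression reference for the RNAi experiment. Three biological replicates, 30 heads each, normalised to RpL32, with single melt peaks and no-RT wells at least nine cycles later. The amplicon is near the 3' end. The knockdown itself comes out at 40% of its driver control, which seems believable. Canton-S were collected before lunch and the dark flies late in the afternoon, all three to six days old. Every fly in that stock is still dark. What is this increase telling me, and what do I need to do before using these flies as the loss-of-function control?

The increase doesn't mean these flies make functional Ebony. A loss-of-function allele can leave plenty of RNA, and a 3' amplicon will count transcripts carrying a missense change, an in-frame deletion or an upstream disruption. Your stock could be e[11], a common deletion allele that can have raised ebony RNA with no detectable protein, though the rise may not hold in every stock and can't identify the allele. Your controls argue against genomic DNA or nonspecific product.

I wouldn't interpret the 2.3-fold yet, because head ebony RNA cycles daily and collection time is confounded with genotype. It normally peaks early in the day, so timing alone is an imperfect explanation, and genetic background may contribute. Before Friday, collect both stocks together from the same light cycle, matched for sex and age, and run a 5' amplicon too. If the difference vanishes, blame sampling. If only the 3' signal is high, suspect an abnormal transcript. If either stays high, compare overlapping genomic amplicons with Canton-S for the roughly 500 bp e[11] deletion. Sequence any shortened product, or the coding region if there is none.

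You also need to establish that the stock is ebony, since black mutants look similar. Cross it now to a known ebony allele, or to TM3 or TM6B, which normally carry one, and separately to Canton-S. Dark progeny only with the ebony tester confirm it in about ten days. Calling it a null needs sequence or protein evidence, so ordering a characterised allele such as e[11] may be quicker. Verify that by genomic PCR or western blot, since qPCR could make you reject a good stock.

For Friday, drop it as the low-expression reference and report the knockdown against its driver control, provided those were collected at the same time.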